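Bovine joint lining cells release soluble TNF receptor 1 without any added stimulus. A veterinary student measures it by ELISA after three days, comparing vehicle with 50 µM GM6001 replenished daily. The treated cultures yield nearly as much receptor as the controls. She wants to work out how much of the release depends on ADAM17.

These readings sum three days of unstimulated release. Write control output as A + B, where A depends on ADAM17. A drug blocking fraction f of A removes fA, so a small drop means either A or f is small. Daily dosing does not guarantee a large f, although evidence of such failure is limited.

To isolate A, deplete ADAM17 stably with two independent shRNAs, verified by blot. Per cell, 1 − (knockdown ÷ non-targeting control) then approximates A ÷ (A + B). Suppression by TIMP-3, but not TIMP-1 or TIMP-2, corroborates the assignment.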